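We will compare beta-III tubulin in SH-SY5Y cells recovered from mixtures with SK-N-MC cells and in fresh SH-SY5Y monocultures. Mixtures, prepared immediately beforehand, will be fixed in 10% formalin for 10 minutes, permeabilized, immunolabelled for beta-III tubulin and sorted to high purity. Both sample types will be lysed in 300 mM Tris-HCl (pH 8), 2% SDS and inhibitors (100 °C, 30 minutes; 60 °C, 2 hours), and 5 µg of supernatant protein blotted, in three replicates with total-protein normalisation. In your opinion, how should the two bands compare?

I first wonder whether formalin will leave tubulin cross-linked or unrecognisable. Ten minutes is light fixation, and prolonged heating in SDS with concentrated Tris, which scavenges released formaldehyde, should reverse most of it. A weaker band would require tubulin to be lost disproportionately, since equal loading and normalisation absorb general losses. I expect little of that. Fixing first also retains tubulin during permeabilization, and freshly mixed cells have no time to change expression.

The labelling antibody also enters the lysate. Once reduced, its roughly 50 kDa heavy chain runs near tubulin and could be detected by the blotting secondary. However, it would need to rival an abundant protein whose signal is amplified by fresh primary, so I expect a small contribution. A secondary-only blot would check this, and a light-chain-specific secondary would avoid it. Any blocking albumin could dilute the 5 µg load, but a protein-free wash should remove most of it.

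I therefore expect bands at about 50–55 kDa with similar normalised intensities, perhaps with slight smearing or weakening in the fixed, sorted sample.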